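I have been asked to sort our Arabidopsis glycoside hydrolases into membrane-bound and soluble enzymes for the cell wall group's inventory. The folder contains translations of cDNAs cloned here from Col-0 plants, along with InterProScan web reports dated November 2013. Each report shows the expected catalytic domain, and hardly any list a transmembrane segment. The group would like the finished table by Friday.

Before copying those blanks, I need to know whether anything looked for helices. We cloned these genes ourselves, but Col-0 is the reference accession, so many translations probably matched UniProt exactly. The website at that time could silently omit transmembrane predictions for such matches, reportedly because of licensing. Good domain hits offer no reassurance. I will mark the negatives undetermined.

My main job is to put the original sequences through TMHMM and SignalP directly. The old domain assignments can stay.

If I have only InterProScan, I will disable precalculated lookup and confirm that the predictors are available. Failing that, I can make one conservative substitution in a working copy, away from the ends, hydrophobic stretches and catalytic motifs, and record it. Renaming the sequence would achieve nothing.

This behavior is thinly documented and may differ today, so I will try a known UniProt membrane protein both altered and unaltered.

Finally, I will check the ends against homologs and distinguish N-terminal anchors from cleaved signal peptides. Only complete, freshly analyzed proteins without anchors get labeled predicted soluble.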